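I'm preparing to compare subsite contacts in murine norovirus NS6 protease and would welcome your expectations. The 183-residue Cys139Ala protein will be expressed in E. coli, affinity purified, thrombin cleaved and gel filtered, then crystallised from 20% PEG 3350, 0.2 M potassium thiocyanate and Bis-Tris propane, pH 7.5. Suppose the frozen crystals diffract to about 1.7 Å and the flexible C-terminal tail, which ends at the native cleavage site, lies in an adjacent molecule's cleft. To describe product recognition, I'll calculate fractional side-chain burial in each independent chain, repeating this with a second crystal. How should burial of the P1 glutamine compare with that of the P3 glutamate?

The way to be wrong here, with both crystals and every chain agreeing, would be for the lattice to impose the same artificial pose on every tail. A second crystal of the same form repeats the same packing, so it cannot expose that. To reverse your comparison, though, packing would have to pull the glutamine out of S1 or flip the register of the bound strand. That is unlikely. The tail is flexible, carries the enzyme's own recognition sequence and ends in the carboxylate of a real product. Its pose is fixed locally by backbone hydrogen bonds and the S1, S2 and S4 pockets, so tethering is more likely to affect P5 and beyond. Cys139Ala removes the nucleophile but leaves those pockets essentially intact.

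A subtler possibility is that a neighbouring molecule covers the P3 glutamate, so that lattice contact gets counted as recognition. This could raise its apparent burial somewhat, but matching a side chain enclosed in S1 would take a snug accidental pocket. You can separate the contributions by calculating burial against only the receiving protease, generating the symmetry mate where needed, and using the isolated tail in the same conformation as the reference.

I expect the P1 glutamine to be substantially more buried than the P3 glutamate in each bound chain and in both crystals. As rough estimates, P1 should be 80 to 100% buried, with its amide hydrogen bonded to His157 and Thr134, while P3 should be perhaps 20 to 50% buried. In the extended strand, P3 is held mainly through its backbone, and its side chain points towards solvent, so it may also show weaker density and more variation between chains. Your plan should give a fair description of product recognition.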